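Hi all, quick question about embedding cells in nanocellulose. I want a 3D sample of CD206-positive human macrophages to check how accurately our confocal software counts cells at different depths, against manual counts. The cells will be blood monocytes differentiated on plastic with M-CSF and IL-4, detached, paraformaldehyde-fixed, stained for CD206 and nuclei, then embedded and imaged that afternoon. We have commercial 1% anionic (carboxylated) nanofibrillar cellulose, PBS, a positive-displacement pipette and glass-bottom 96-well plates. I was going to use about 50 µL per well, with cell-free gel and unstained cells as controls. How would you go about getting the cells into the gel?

Your cells will be fixed and stained before they meet the cellulose, which removes most of the usual worries. Shear during mixing cannot cost you viability, and the gel cannot activate the macrophages or change their CD206 expression. Nutrients and sterility are also immaterial for imaging that afternoon. What remains is getting an even suspension that stays still.

Could the PBS cause trouble? Salt screens the charge on carboxylated fibrils and can stiffen or clump the gel, especially with divalent ions. A small volume of ordinary calcium- and magnesium-free PBS should be manageable. Adding only a little also keeps the cellulose near 1%, where it should hold cells in place. The material thins under shear and recovers at rest, so it needs no crosslinker.

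Is 50 µL enough? In a standard well it gives a layer around 1.5 mm deep, probably more than you can image at high resolution. Scattering and spherical aberration will dim deeper cells, but their effect on counting is part of what you want to examine. Your manual counts will provide a reference for the cells visible in those same stacks, and the two controls already cover gel background and cellular autofluorescence.

I would wash the stained cells, pellet them and resuspend them thoroughly in PBS at about ten million per mL, since clumps are much easier to disperse before they enter the gel. Then add one volume of suspension to nine volumes of cellulose. That gives 0.9% gel and about a million cells per mL, or roughly forty cells in a stack 640 µm square and 100 µm deep.

Stir with the tip, then pipette slowly up and down with the positive-displacement pipette until the mixture is uniform, keeping the tip submerged to avoid bubbles. Make a little extra to allow for transfer losses, and prepare both controls at the same dilution. Dispense 50 µL directly onto the glass in each well, put the lid on, leave it for about fifteen to thirty minutes to recover, and image as planned.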